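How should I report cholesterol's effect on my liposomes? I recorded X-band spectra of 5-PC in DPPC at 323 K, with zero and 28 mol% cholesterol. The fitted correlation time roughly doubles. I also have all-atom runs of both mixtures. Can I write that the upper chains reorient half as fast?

That doesn't follow. In simulated fluid DPPC, the nitroxide can slow twofold while unlabelled segments gain order at almost constant correlation time. Nor does the speed-up predicted by a fixed-diffusion cone appear.

Use your unlabelled lipids: cross the two C–H vectors at sn-2 carbon 5 and normalize, giving u. Fit each run's ⟨P2(u(0)·u(t))⟩ with (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², making sure it flattens. Report S for order and wτ1 + (1 − w)τ2 for time. Results elsewhere are mixed, so verify yours with NMR relaxation.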